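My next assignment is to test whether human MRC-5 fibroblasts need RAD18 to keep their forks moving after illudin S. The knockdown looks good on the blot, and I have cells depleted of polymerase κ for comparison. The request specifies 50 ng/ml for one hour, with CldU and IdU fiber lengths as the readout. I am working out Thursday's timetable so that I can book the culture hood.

What stands out is that illudin S needs reducing before it can attack DNA. Its effect keeps growing after washout, so adding IdU immediately could make RAD18 look dispensable.

I will pulse CldU for 30 minutes before treatment, then leave three drug-free, label-free hours between washout and a 30-minute IdU pulse. The colors need not meet, since catching the slowdown matters more. I will divide median IdU length by median CldU length and compare with matching vehicle dishes. Three hours is provisional, so I will check it against zero and one hour using the polymerase κ control.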